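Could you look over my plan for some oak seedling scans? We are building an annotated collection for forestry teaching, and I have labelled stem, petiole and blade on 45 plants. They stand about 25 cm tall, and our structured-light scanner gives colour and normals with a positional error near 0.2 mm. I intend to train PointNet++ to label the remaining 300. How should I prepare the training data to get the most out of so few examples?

Test coordinate jitter strong enough to turn your seedlings into shapeless blurs. Noise matched to your scanner will probably leave overfitting untouched, whereas 4-11% of height, roughly 1-3 cm for you, can lift stem F1 by something like 15 points. The likely reason is that positions become too unreliable to memorise while colour and normals remain informative.

Set aside validation and final test plants, rescale every oak to a height of one, and fix its normals before adding any noise. On each training load, perturb every coordinate with an independent Gaussian draw. Change nothing else, and keep evaluation clouds clean. Switch off your library's noise clipping, or it may silently cap the larger settings.

Run standard deviations of 0, 0.02, 0.04, 0.08 and 0.12 with several seeds apiece. Rank them by validation stem F1, since averaging over organs dilutes the effect. Continue upwards while scores improve, and settle where they flatten. Support for this is limited and may not carry over to oaks, so verify the gain on your final test plants.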